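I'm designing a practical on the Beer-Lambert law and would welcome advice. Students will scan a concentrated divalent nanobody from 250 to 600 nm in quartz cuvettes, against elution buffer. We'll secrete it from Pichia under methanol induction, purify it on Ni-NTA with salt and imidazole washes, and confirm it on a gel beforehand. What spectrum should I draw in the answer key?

You will be approving the sample with one technique and handing it over to be examined with another. A gel reveals proteins, but a spectrophotometer responds to everything that absorbs, including small compounds that have come through the column fastened to the protein.

The nanobody alone should give a peak at 280 nm and a flat visible baseline. Yours may add a broad hump near 400 nm, because methanol-induced Pichia yields a yellow pigment that stays bound through your washes, probably by several weak forces acting together. Students would then contradict the textbook curve, and might be marked down for poor blanking.

To get the simple spectrum, add a detergent step while the protein is still on the resin. Pass through 20 column volumes of 1% LDAO in 20 mM Tris, 150 mM NaCl, pH 8.0, then 30 of that buffer alone, and elute as planned. You should lose little or no nanobody. Do order LDAO, as the Triton X-100 on your shelf won't shift the color. Scan the batch yourself, and confirm that it is flat from 350 to 500 nm before drawing the key.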